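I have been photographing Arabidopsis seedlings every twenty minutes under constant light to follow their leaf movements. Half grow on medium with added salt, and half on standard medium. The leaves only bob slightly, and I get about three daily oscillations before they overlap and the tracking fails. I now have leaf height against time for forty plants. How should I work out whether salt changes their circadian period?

Timing the peaks and running one test is the natural first move. But small oscillations that change shape can yield significant effects in either direction, depending on the feature timed.

After removing growth trends and smoothing, calculate periods from peaks, troughs, upward mean-crossings, downward mean-crossings, and a damped cosine, using identical hours. Test salt against control for each, with Bonferroni correction, and never pool them. Claim a direction when the signs agree. If significant results contradict each other, report the effect as unresolved, and space the seedlings out to film for longer.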